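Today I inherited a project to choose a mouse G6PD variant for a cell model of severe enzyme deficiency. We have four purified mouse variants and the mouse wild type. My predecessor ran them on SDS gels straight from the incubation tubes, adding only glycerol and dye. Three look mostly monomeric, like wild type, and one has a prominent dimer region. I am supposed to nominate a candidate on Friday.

My first instinct is to take whichever has the least dimer. With human G6PD, though, active protein falls apart to around 70% monomer, and severe variants that bind structural NADP+ poorly can linger as a slow, faulty dimer. The odd one out could be the one I want.

I can't assume that this transfers to mouse, especially as labs disagree even about the human pattern. I'll run human wild type and K403Q alongside to check it, with everything incubated identically.

The main job is to separate the dimer region into top, middle and bottom bands. I'll subtract background and divide each, and the monomer, by their combined intensity. After three independent runs, I'll compare the mouse variants with mouse wild type by one-way ANOVA and Dunnett's test. Extra top band with less monomer earns a provisional defect flag, while an ordinary lane clears nothing.

Before nominating, I want the shift to disappear under full denaturation, size-exclusion data on tetramer loss, and specific activity and thermostability for all four.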